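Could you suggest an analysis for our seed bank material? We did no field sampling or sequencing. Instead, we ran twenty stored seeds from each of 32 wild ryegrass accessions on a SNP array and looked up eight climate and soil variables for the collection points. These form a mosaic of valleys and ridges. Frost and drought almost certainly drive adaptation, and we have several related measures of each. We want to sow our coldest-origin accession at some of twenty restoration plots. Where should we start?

A few dozen populations carry too little information to divide genetic effects reliably among correlated environmental variables, whether the genotypes come from an array or a sequencer. Your 640 seeds still represent only 32 environments. A joint latent factor mixed model can therefore give such noisy coefficients that its genomic offset predicts establishment worse than environmental distance alone. Because you have probably measured the drivers, fit each variable by itself. Shared effects get counted more than once, but that is likely to do less harm.

1. Convert the array calls to allele frequencies in a matrix Y, with one row per accession. Retain all L SNPs that pass quality and frequency filters, without selecting outliers.
2. Standardize the collection environments to make X. Apply those means and standard deviations to the plots.
3. Choose the number of latent factors, K, from a principal component analysis of Y.
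4. Using LEA in R, fit eight models and stack their effects: `B <- sapply(1:8, function(k) lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B)`.
5. For each plot, subtract your accession's scaled home environment to get d. The geometric offset is dᵀBᵀBd/L, or `mean((B %*% d)^2)`. This preserves cross terms that adding eight offsets would omit. Start with the lowest-scoring plots.
6. Check the order against squared Euclidean distance and against a joint fit to the environmental principal components covering about 95% of variance, projecting the plots onto them. Repeat with each accession removed. Support for separate fitting comes from simulation alone, so regard plots that shift as uncertain.

If your mapped variables turn out to be merely proxies for what the plants experience, separate fitting is unproven and the component version deserves consideration. Also expect weaker predictions for accessions from middling climates, and do not translate any offset into a chance of success.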